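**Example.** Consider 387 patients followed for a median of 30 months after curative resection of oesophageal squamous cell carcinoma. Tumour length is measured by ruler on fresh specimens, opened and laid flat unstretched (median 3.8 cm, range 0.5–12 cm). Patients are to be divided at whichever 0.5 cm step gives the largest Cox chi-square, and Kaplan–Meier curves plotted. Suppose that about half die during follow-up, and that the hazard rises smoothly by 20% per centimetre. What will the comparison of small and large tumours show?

Patients with large tumours will have clearly worse survival. The Kaplan–Meier curves will separate, with a hazard ratio of roughly 1.8 to 2 and a nominal p value probably below 0.001.

To see why, suppose the cut falls near the median, at 4 cm. Typical lengths in the two groups might be about 2.5 and 5.7 cm. A 20% rise per centimetre over that gap gives a hazard ratio of 1.2 raised to the power 3.2, or about 1.8. When overall survival reaches 50%, roughly 60% of the small-tumour group and 40% of the large-tumour group will be alive. With about 190 deaths and similar group sizes, the standard error of the log hazard ratio is about 0.15. The log of 1.8 is 0.59, about four standard errors from zero, giving a chi-square near 16.

Might a different criterion select a different cut and change the comparison? It could easily move the cut, because neighbouring steps will have similar chi-squares. To change the conclusion, however, the relationship would have to vanish or reverse over part of the range, and here risk rises throughout. Cuts at 3, 4 or 5 cm all leave groups whose average lengths differ by roughly 3 to 4 cm. Some patients would change groups, but the curves would separate in the same direction by a similar amount. Choosing the largest chi-square somewhat flatters the hazard ratio and p value, but an effect this strong would also be evident at a cut fixed in advance.

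The comparison will therefore correctly show that longer tumours carry a worse prognosis. The selected length is a convenient dividing line on a continuous gradient of risk.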